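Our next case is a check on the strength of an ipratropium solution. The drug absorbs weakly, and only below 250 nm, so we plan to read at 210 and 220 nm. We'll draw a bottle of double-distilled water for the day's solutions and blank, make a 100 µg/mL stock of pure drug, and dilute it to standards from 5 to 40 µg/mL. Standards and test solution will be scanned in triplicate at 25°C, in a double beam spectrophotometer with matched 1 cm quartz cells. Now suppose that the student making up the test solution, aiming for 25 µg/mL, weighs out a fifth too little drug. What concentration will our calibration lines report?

Let's put the weighing on the board first. Four fifths of the intended drug in the intended volume gives us 0.8 × 25, or 20 µg/mL. That sits comfortably within our standards of 5 to 40 µg/mL. The standards come from their own correctly prepared stock, so the student's mistake does not carry into the calibration.

Now we can ask whether the water could distort the reading. Trace organic impurities do absorb at 210 and 220 nm, and a weakly absorbing drug makes a background difference more noticeable. At a rough 0.01 to 0.03 absorbance units per µg/mL, we would need an extra 0.05 to 0.15 in the test solution to hide the missing 5 µg/mL. That would be a large difference even between two batches of double-distilled water. Here one bottle supplies the blank, standards and test solution, so whatever it contains is common to all of them and is subtracted out.

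We should also consider working so near the short end of the instrument's range, where stray light can bend a calibration and a small wavelength error matters on a steep spectrum. Quartz and water both transmit well here, and our test absorbance should be only a few tenths, well below where stray light usually matters. We also read the same compound in the same solvent at the same settings throughout, so any steady wavelength offset affects standards and test alike.

We therefore expect both the 210 and 220 nm lines to report about 20 µg/mL, or 80% of the intended strength. The blank-corrected absorbance will be about four fifths of that for a true 25 µg/mL solution, and the assay will correctly reveal the shortfall.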